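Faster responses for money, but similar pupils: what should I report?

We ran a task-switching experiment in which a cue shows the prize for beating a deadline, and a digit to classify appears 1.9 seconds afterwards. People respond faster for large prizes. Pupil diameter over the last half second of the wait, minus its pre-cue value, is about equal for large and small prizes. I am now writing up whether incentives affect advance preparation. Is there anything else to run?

Compare dilation slopes before concluding anything about preparation. When people know when the digit is coming, they seem to ramp up effort shortly beforehand. The pupil is slow, so two traces can be climbing at different speeds while their averages remain close. A baseline taken two seconds earlier probably adds drift noise too.

Plot the cleaned trace with both prizes combined and mark where its last climb starts. Expect something near 700 ms before the digit, and commit to that point. Finish at 300 ms after the digit, before thinking about it has much effect on the pupil, or at 200 ms if the display could cause a light reflex.

Within that stretch, calculate cov(time, diameter) / var(time), with time in seconds, for each person's mean trace at each prize. Test the paired differences.

The window is a starting point with thin support, so look for an approximately straight climb and an effect whose sign survives small boundary changes. Keep your size result in the paper. If steeper climbs go with quicker responses, effort is a more convincing explanation, though reward-related arousal remains possible.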